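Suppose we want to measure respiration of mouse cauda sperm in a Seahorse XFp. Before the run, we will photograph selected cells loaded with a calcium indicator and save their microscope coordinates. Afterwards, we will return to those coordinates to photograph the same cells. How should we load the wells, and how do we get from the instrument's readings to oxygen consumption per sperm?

Attach the sperm to the well bottoms as usual, and divide each rate by the number attached. Both choices follow from how a reading is made.

The probe descends and encloses about 2 µl above the floor of the well. The instrument derives a rate from the fall in oxygen there, so:

Measured rate = rate per sperm × sperm enclosed.

If only a population rate were wanted, attachment would be unnecessary. About 8 × 10⁶ free mouse sperm in 200 µl give steady rates, with oxygen recovering fully between readings. Assuming even dispersion, the number enclosed would be sperm per µl × 2 µl, or just 1% of the well's contents.

Here, however, each cell must be found again at its saved coordinates. Free sperm swim and are stirred in every cycle, so their positions would be lost. Attachment holds them on the floor, where the chamber forms, and the 1% factor does not apply. Therefore:

Rate per sperm = blank-corrected rate / attached sperm.

Coat the plate, attach the cells and use that denominator.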